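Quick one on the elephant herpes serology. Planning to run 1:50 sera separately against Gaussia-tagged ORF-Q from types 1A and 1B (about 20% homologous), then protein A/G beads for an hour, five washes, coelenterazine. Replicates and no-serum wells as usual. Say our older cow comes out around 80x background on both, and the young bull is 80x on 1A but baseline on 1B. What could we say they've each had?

The main way to get a wrong history with clean no-serum wells would be for antibodies against one type to bind the other type's ORF-Q, making a single infection in the cow look like two. At about 20% homology, though, the proteins should share very few antibody-binding surfaces. A short conserved patch might give a weak secondary signal, but you would need it to give 80 times background, matching the true target. Your bull also argues against this, since his equally strong 1A response produces nothing on 1B. The cow's antibodies could differ from his, but that much cross-reaction is unlikely.

The blanks would also miss something in her serum that binds the shared Gaussia tag or makes the extract stick to the beads. An elephant has little reason to carry antibodies against a copepod luciferase, and ordinary serum stickiness is much more likely to add a few-fold than eighty-fold. A Gaussia-only well would check this, but I wouldn't expect it to alter the reading.

For the bull, the concern would be a missed 1B infection. The cow's result indicates that the 1B antigen works, and his own 1A result shows that his IgG is intact and captured. He would therefore need a very recent infection, an unusually weak response, or a strain whose ORF-Q differs substantially from your construct. Those possibilities limit any negative result, but nothing you describe points to them.

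I'd report that the cow has been infected with both 1A and 1B, and that the bull has been infected with 1A, with no serological evidence of 1B. Since herpesviruses persist, they presumably still carry those types. The readings don't tell you when or in what order they were infected, or whether either is shedding now.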